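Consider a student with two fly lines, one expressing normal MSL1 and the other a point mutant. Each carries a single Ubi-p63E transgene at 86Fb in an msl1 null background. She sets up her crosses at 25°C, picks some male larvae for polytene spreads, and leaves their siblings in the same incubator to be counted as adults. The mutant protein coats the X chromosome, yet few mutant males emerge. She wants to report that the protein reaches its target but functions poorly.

When would we hesitate to join these observations? We would hesitate if the larvae had grown at 18°C, as polytene larvae often do. In contrast to GAL4/UAS, Ubi-p63E can supply more protein in the cold, although this is known only for MSL1 and MSL2 expressed together at 86Fb. The surplus could make a poor binder look competent. But her larvae and adults all developed at 25°C, so rearing temperature cannot have given them different doses. She should score localization and survival against her matched control and report them together as planned.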